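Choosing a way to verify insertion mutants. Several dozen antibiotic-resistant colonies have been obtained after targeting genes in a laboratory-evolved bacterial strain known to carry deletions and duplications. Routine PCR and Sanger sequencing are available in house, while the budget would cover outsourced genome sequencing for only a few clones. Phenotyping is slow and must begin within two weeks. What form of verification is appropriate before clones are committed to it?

Screen by PCR and Sanger sequencing, reserving genome sequencing for finalists.

1. Restreak three or four colonies per gene and amplify both junctions, pairing cassette primers with primers outside the homology arms.
2. Test for an intact gene with primers spanning the insertion site, using the parent as a control. Duplications can leave a wild-type copy despite correct junctions. For tandem copies, identify which was hit using primers anchored outside the duplication or across its junction. Every clone may have spared the copy that matters, so unchanged phenotypes need not mean redundancy.
3. Sanger sequence the junctions, then freeze and phenotype two independent clones per gene to guard against secondary mutations.
4. Send the parent and the most important or ambiguous clones for genome sequencing, preferably with long reads to resolve rearrangements.

Begin phenotyping once the first three steps pass, usually within a week, and confirm interesting phenotypes by complementation.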